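A parasite's vacuole can lose much of its coat of host immune proteins and still be counted as coated. Add plenty of interferon, and a kinase that thins the coat may seem inert, possibly because its targets overwhelm it. The general difficulty is that a score taken under favourable conditions can stay put while the underlying quantity falls.

Let's take that thought to bacteria.

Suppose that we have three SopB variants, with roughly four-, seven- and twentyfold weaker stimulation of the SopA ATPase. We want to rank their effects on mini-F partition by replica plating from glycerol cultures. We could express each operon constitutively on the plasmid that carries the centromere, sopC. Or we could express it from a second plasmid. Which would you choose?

Notice what we count: cells that still have a plasmid. If a limping machine can achieve that, the count says little about the limp. A resistant colony is our coated vacuole, and keeping genes beside the centromere is our generous interferon dose. Even with that constitutive promoter, the milder variants will look nearly normal, and we would underrate ATPase stimulation.

Here the analogy stops. You might want to turn expression down, but the revealing arrangement actually makes about ten times the normal protein. Perhaps that matters, or perhaps protein made near the centromere loads better. We don't know.

For ranking, choose the second plasmid, where effects of sixfold or less become hundreds- to thousandfold. Put the whole operon under a lac promoter on pSC101, in a host without Lac repressor. Give the test plasmid sopC but no partition or killing genes. Check that wild type stabilizes it fully, run empty vector, and select only for pSC101. Keep native-locus measurements alongside, to show what the natural system tolerates.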